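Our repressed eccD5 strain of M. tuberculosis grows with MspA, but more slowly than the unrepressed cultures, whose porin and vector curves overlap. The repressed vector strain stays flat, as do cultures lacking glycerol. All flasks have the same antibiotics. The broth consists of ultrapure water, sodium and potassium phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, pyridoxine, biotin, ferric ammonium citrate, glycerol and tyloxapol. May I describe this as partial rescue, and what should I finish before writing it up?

Porin rescue can look falsely weak when the broth supplies copper or zinc at ordinary 7H9 levels, since either can inhibit an ESX-5 conditional strain carrying MspA while sparing wild type. Your recipe includes neither. It does include iron, but iron is tolerated at the usual concentration. Your overlapping unrepressed curves also show none of the lag that would raise suspicion. Keep your medium and read the result as partial rescue.

Repeat the curves with independent cultures, and estimate each growth rate from the slope of the natural logarithm of optical density during exponential growth. Report the repressed porin strain's rate relative to the unrepressed controls, with its uncertainty, alongside lag and final density.

Immunoblot the final samples to show that EccD5 stayed depleted. Confirm that the strains retain the lipid PDIM, whose loss increases permeability on its own. If any culture took off only after a long delay, consider adaptation or a suppressor mutation. With those checks satisfied, you can write that MspA partly restores growth on glycerol under your conditions.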